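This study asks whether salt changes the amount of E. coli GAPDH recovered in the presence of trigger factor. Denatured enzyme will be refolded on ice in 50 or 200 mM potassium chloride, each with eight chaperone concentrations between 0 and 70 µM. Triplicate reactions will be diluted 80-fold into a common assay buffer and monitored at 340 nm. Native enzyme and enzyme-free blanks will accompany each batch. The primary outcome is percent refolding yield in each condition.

The conventional first choice would be to fit the opening minute of every trace. We will not use that for yield, because chaperone-bound subunits can be nearly native yet inactive. After dilution, their assembly competes with rebinding, producing a lag that lengthens with chaperone concentration and can last over ten minutes. Early fits would build a concentration-dependent underestimate into both curves.

Recording time is the most consequential setting and will be determined first. The 70 µM reactions at both salt levels will be read every 12 seconds for a provisional 60 minutes, and longer if their slopes are still increasing. All assays will use identical enzyme concentrations and dilutions, contain enough substrate to outlast the lag, and be recorded immediately after mixing.

Local slopes will be computed in a sliding window broad enough that noise cannot determine the maximum. The steepest sustained linear segment will be fitted independently for every trace, including native controls. Yield will be 100 × (S − B)/(N − B), where S and N are the steepest sample and native slopes and B is the blank slope. Lag, a secondary outcome, will be the time at which the fitted line equals the starting absorbance.

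Assays that end during acceleration will be repeated for longer. Those curtailed by substrate depletion or product accumulation will be reported as lower bounds.

Evidence for this interpretation comes mostly from GAPDH refolded on ice with trigger factor, and we will verify it at both salt levels. Lag should rise with chaperone and fall when enzyme is increased at a fixed chaperone ratio. Activation should also be much quicker than refolding from denaturant, as comparable times would suggest folding during the assay. Protease resistance will test whether bound subunits are close to native.

Reported yields will include assembly-competent subunits. Any residual decrease at large chaperone excess will be presented without assuming that the lag explains it.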